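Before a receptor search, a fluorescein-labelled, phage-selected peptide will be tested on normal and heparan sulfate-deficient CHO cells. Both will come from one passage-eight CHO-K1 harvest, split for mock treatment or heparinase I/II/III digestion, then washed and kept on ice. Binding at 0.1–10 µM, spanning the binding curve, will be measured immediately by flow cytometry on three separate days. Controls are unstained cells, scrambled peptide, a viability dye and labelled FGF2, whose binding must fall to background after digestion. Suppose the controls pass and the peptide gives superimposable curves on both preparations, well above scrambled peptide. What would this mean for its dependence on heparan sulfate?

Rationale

The inference rests on how closely digested cells approximate cells without heparan sulfate. Heparinases leave core proteins and short sugar stubs behind, and some chains may escape. However, the three enzymes together cleave both highly and sparsely sulfated regions, and the fall of FGF2 binding to background shows functional removal in these very preparations. A peptide might recognise a remnant that FGF2 cannot, but a ligand relying on the chains would hardly retain both its apparent affinity and its full capacity after most of that material had gone.

Recovery or masking could also produce matching curves. Replacement of surface proteoglycans requires synthesis and trafficking, both effectively halted on ice, and measurement is immediate. Cold also suppresses endocytosis, so accumulated peptide and quenching of fluorescein in acidic endosomes should not distort the signal. Because the concentrations span the binding curve, a loss of affinity could not hide behind saturation. Splitting one harvest excludes the clonal differences that a separately derived mutant line would introduce.

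The labelled peptide is itself different from the multivalent form usually displayed on phage, and fluorescein adds charge and hydrophobic surface. Binding well above the scrambled control nevertheless argues against the dye or net charge as the sole cause, while the viability stain excludes adsorption to dead cells. The conclusion applies to the soluble peptide, which is the reagent under investigation.

CHO-K1 cells also carry chondroitin sulfate and sialylated glycans, which these enzymes spare. Either could be the binding partner, as could a lipid or a protein. That leaves the identity of the target open, but identifying it is the job of the subsequent search and does not affect the question tested here.

The result would mean, with high confidence, that the peptide's binding to CHO-K1 cells does not appreciably depend on heparan sulfate over 0.1–10 µM under these conditions. Agreement across three days is sufficient support, and the receptor search can proceed without a further heparan sulfate control.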